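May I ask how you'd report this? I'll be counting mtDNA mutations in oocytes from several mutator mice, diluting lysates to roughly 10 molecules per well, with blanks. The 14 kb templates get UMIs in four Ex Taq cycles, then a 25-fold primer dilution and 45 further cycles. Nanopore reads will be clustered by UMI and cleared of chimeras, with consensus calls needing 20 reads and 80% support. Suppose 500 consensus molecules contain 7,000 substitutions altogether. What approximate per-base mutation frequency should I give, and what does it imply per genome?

I start with the denominator: 500 molecules of 14,000 bases give 7 million bases, so 7,000 substitutions amount to one per thousand, or 14 per molecule. Could errors supply much of that?

Random nanopore errors of a few percent will almost never agree in 16 of 20 reads. Systematic miscalls can survive, but would tend to recur at particular sites and be recognisable. Errors in the 45 later cycles generally occupy only part of a UMI family and fail the 80% threshold.

Errors made during tagging are different, because the whole family can inherit them. Taking a rough Ex Taq error rate of 2 to 5 per 100,000 bases per copying, and two to four copying steps, I get about 0.5 to 3 false substitutions per molecule. Against 14, that is a modest overestimate, probably around a tenth. It would matter greatly in wild-type oocytes, but wouldn't change the scale here. Blanks cannot measure this background, although a wild-type sample could put a ceiling on it.

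Four tagging cycles can also give one original template several UMIs. That duplicates mutations and sequenced bases together, so it reduces the number of independent molecules without systematically raising the frequency.

I would report approximately 1 × 10⁻³ substitutions per base, equivalent to about 16 per 16.3 kb mouse mitochondrial genome, assuming the unsequenced portion is similar. I would describe this as a mutation burden, uncorrected for a small polymerase background, since it includes inherited and clonally expanded variants and isn't a rate per replication.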